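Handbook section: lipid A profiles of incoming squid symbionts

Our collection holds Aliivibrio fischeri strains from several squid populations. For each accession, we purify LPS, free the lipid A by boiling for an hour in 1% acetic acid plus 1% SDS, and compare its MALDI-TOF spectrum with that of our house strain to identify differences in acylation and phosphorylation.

1. Pilot every accession beside the house strain, because close relatives can need about fourfold higher acid, SDS and time.
2. Compare equal loads before and after boiling by silver-stained SDS-PAGE, because spectra conceal uncut LPS. Its ladder or intact band should vanish.
3. Otherwise, double both reagents, and double again if required, checking hourly through four hours. Stop at the first success, since overtreatment degrades lipid A.
4. Corroborate escalated samples with a fresh preparation boiled in 6% acetic acid for 1.5 to 4 hours, because genuine features should appear with both methods.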